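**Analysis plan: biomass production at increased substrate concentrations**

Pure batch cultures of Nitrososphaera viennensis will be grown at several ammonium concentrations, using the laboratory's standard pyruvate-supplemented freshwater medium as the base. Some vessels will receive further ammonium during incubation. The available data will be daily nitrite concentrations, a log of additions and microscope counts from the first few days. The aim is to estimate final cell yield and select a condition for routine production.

Set pyruvate in every vessel to at least 0.5 times the cumulative molar ammonium, including later additions. Peroxide scavenging consumes pyruvate, so a fixed dose may run out in richer cultures. These can continue making nitrite without making cells, and would be ranked too highly on nitrite alone.

Extend counting through harvest, plot cells against nitrite, and rank conditions by counted density. Where the plot flattens, replenish pyruvate and verify renewed growth by recounting. These plots also test the ratio, whose lower limit has not been established.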